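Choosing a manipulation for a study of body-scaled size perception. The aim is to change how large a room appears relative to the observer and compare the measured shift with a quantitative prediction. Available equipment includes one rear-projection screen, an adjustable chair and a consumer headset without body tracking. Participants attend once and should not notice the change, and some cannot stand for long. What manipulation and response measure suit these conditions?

Use the headset to change simulated eye height, with everyone seated. Lowering the viewpoint makes a room look larger, and the prediction is simple: multiplying eye height by k multiplies apparent size by 1/k if observers register the whole change and rely on it fully.

Measure each person's seated eye height and present 0.85, 1.0 and 1.15 times that value, predicting shifts of about +18%, zero and -13%. Keep the chair and stereo separation fixed, leave head tracking on, and change height only during blackouts. Use a textured floor without an avatar, doors or furniture, which would give competing size cues.

For the response, have people adjust a gap in the far wall until it matches their shoulder width. Settings should scale with k, because a larger-looking room needs a smaller gap. Collect about twelve per height in counterbalanced blocks, varying starting width and wall distance. The slope of log setting against log eye height is 1 for complete scaling, though expect less. Add a few room-width estimates to confirm that the effect extends to the room.

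Perceived eye height can change less than camera height, so afterwards have people set a line on the far wall to their eye level, six times per height, alternating top and bottom starts. Report the slope against its mean height above the floor alongside the camera-based slope, since it is unsettled which predicts size better.

Pilot for detectability, dropping to 10% changes if necessary, and ask about awareness only at the end. The projection screen suits anyone who cannot tolerate the headset, but effects tend to be weaker, so analyse those data separately. Moving the chair is too easily felt.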